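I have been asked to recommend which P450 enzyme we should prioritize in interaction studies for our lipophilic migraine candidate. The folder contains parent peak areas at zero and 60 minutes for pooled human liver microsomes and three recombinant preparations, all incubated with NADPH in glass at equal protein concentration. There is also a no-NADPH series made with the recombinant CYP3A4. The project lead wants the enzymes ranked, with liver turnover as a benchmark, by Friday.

The natural first move is to subtract that CYP3A4 control from everything and sort the answers. But I would be assuming that each preparation loses the same amount without metabolism. For a greasy compound, those losses can lie tens of percentage points apart despite glass and equal protein. My top-ranked enzyme might have done nothing.

Only CYP3A4 is interpretable today. For the others, I will give percent parent recovered and write "fraction metabolized undetermined." I will send no tentative ranking, since all their apparent turnover could come from the subtraction.

Evidence for such differences is narrow, so I need to measure ours. I will request every preparation with and without NADPH, a microsome-free blank, and non-expressing host microsomes with NADPH. Replicates will be sampled from time zero and extracted identically.

Within each preparation, percent depletion is 100 × (parent without NADPH − parent with NADPH) / starting parent. If background or scatter rivals that difference, I will rely on metabolites quantified against authentic standards. My recommendation must wait for rates from the interval when product rises linearly.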